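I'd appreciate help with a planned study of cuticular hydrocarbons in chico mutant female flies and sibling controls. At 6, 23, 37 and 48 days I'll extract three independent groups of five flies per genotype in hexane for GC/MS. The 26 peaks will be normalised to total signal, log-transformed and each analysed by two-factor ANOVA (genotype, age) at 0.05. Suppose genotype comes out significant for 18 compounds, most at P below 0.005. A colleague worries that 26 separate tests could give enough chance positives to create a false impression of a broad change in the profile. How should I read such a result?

Let's put numbers on the worry. With no genotype effect, 26 tests at 0.05 give us about 1.3 positives on average, and only 0.13 below 0.005. We have 18, with at least ten below 0.005. Correlated peaks can make false positives cluster, but chance remains a very poor explanation, and those ten would comfortably survive a 5% false discovery rate correction.

Next we ask whether dividing by the total cancels what it should. Because chico flies are small, five of them will probably yield less material. A uniform difference in yield does cancel, although trace peaks near the detection limit may be biased, so we check that our hits are well above background. A change in one major compound does not cancel. If a peak making up 30% of the total halves, all the others gain about 18% in share, which could be significant here. That would leave an obvious signature, with most hits moving together by the same factor while their ratios to one another stay fixed. For a mutation affecting growth, reproduction and lipid metabolism, changes in several compound classes seem likelier, and we can check that from the same data.

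So we read this as a real genotype difference in hydrocarbon composition that multiple testing does not explain. We report adjusted P values, effect sizes and genotype-by-age interactions, and call the change broad if the peak ratios show the expected varied shifts. We describe 18 compounds as differing in relative abundance, since claims about amounts per fly would need an internal standard.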